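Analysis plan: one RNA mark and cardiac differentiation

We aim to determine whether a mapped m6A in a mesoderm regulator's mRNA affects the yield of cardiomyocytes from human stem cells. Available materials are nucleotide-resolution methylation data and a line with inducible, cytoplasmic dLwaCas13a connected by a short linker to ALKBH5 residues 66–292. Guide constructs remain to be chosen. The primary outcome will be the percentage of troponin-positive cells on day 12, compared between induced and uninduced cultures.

Most people would first place a guide a little to one side of the mark, keeping it single-stranded for ALKBH5, as is done with other Cas13 editors. With our construct, an offset as small as 3 nt risks leaving methylation intact. An unchanged cardiomyocyte yield would then say nothing about the mark.

All candidate spacers will therefore overlap the modified adenosine. Each will be the reverse complement of a unique 28-nt window: −14 to +13, −10 to +17 or −18 to +9, with the site at 0. Because evidence for this narrow reach is limited, we will also test one flanking guide as an expected negative control.

Before differentiation, candidates will be ranked after 24 hours of induction using the SELECT elongation and ligation assay. Relative product, 2^(−ΔΔCt), will be normalised to an unmethylated position on that mRNA and to uninduced cells, with higher values indicating less methylation. Only a guide with confirmed editing will proceed. Its effect on yield will be compared with the same guide on the inactive H204A fusion and a non-targeting control, and interpreted as the effect of partial removal.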